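A researcher whose Cas13 enzyme fails to silence a cytoplasmic RNA will usually blame the sequence of the guide that directs it. Yet guides produced from the standard U6 promoter are largely confined to the nucleus. The same sequence can perform much better when produced so that the cell exports it.

A two-part fluorescent NADPH sensor shows a related difficulty. With a long linker, it responds well as purified protein but fails to collect in chloroplasts, despite a suitable targeting peptide. A shorter linker permits delivery, for reasons still unknown. In both examples, a competent molecule is defeated by its distribution within the cell.

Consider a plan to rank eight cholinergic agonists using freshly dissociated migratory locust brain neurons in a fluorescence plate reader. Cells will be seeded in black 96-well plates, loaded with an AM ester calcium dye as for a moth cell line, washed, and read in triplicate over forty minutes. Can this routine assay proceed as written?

Nothing in the plan establishes the reporter's whereabouts, and a whole-well reading conceals them. Dye shut inside vesicles resembles the nuclear guide or the excluded sensor: it is present but cut off from its target. Responses would be underestimated, and if losses continued, agonists read last would rank too low. Unlike those molecules, the dye reaches its destination first, so validation must cover the whole run.

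Cultured locust neurons rapidly sequester and extrude several common AM dyes, and a borrowed protocol may leave little cytosolic signal. Fresh cells should be suspected of the same until checked. Begin with Cal-520 AM, which works in established locust cultures, at 8 µM for 90 minutes at 30 °C in L15 with 10 mM HEPES, pH 7.3. Inspect sample wells microscopically for diffuse, stable cellular fluorescence. Then add the ionophore calcimycin at 5 µM to different wells at the start and finish, and rank agonists only if both responses are large and comparable.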